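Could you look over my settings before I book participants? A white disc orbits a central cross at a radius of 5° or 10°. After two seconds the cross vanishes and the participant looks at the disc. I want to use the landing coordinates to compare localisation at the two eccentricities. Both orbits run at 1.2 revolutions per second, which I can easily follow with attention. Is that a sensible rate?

Slow the disc to about 20°/s along its path, which keeps saccade gain (amplitude divided by radius) near 0.85. Using f_max = 20/(2πR), that means 0.64 rev/s at 5° and 0.32 at 10°, or 0.32 for both if rates must match. Saccades fall short at speeds attention follows easily, apparently according to linear speed. Your outer orbit would give landings roughly a third short, mimicking an eccentricity effect on localisation. The linear-speed rule is tentative, so pilot stationary discs and speeds around each ceiling, keeping every short saccade.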